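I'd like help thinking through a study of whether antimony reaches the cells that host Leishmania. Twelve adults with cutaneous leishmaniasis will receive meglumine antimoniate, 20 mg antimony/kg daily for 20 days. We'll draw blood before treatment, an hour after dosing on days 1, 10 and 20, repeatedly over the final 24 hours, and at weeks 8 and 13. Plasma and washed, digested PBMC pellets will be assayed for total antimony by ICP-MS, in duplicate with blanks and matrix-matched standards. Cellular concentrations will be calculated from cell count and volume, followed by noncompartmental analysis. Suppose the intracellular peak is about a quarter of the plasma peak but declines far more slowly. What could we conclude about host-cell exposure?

Antimony passes from plasma into cells, through isolation and washing, and into the digest. Plasma carryover could mimic uptake, but washing should leave far less than a quarter of the plasma concentration, and carryover would fall in step with plasma. Efflux during washing is more plausible and would understate the peak without creating the slow decline.

The pellet then averages monocytes with the more numerous lymphocytes. Monocytes make up roughly 20–30% of its cell volume, so exclusive uptake would put their concentration about three to five times higher, near the plasma peak. That is the extreme case, and any enrichment would strengthen the evidence that antimony reaches the host lineage. Sorting one sample per patient would measure it.

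Finally, ICP-MS counts pentavalent, active trivalent and bound antimony together, so persistence need not mean continuing activity.

The supported conclusion is that antimony enters circulating mononuclear cells and persists there, so plasma kinetics understate the duration of cellular exposure. The lower peak does not imply inadequate exposure, and the cell-to-plasma AUC ratio should exceed the peak ratio. This is reasonable surrogate evidence of host-cell exposure, although the active concentration in infected skin macrophages would require lesion sampling and speciation.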